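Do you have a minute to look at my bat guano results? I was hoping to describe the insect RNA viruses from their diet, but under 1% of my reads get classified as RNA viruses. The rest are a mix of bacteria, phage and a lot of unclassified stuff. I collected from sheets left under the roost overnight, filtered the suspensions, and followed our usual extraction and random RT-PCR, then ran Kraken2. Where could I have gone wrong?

You may not have gone wrong at the bench at all. Under 1% is common for guano, and my first suspect is Kraken2, whose exact nucleotide matching misses most divergent insect viruses. Yours may well be in the unclassified pile.

Assemble the trimmed reads with MEGAHIT or rnaSPAdes, search the contigs against nr with DIAMOND blastx in a sensitive mode, and look for viral polymerases with RdRp-scan or Palmscan. Then map the reads back. Even a small percentage can yield nearly complete genomes.

If that finds little, check the prep. Abundant DNA phage and reads spread across bacterial genomes suggest DNA carryover, since random RT-PCR amplifies DNA too. The fix is DNase after extraction, before reverse transcription. If SortMeRNA shows mostly ribosomal reads, add rRNA depletion, and treat future filtrates with nucleases before lysis. You can try the DNase and depletion on leftover extract.

A night on the sheets can also degrade RNA and let bacteria grow. Next time, collect every hour or two onto dry ice, and spike the suspension with MS2. Good MS2 recovery with few insect viruses points to the samples, while poor recovery points to losses or inhibition. If enrichment keeps disappointing, sequence rRNA-depleted total RNA, which also catches viruses without capsids and helps identify the prey.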